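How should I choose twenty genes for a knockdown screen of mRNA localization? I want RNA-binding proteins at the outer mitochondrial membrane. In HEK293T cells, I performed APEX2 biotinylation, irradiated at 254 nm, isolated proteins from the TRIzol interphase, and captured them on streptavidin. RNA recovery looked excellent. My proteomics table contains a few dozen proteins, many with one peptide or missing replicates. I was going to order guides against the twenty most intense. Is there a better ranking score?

Best answer: Rebuild the list before ranking it, because no score can rescue proteins that never reached the instrument. UV seems to attach only a small proportion of bound protein, although that suffices to recover the RNA. Streptavidin capture then keeps just a subset. Your top twenty would largely reflect abundance and ease of crosslinking.

The biggest improvement will come from using mild formaldehyde, which yields far more protein for the second enrichment.

1. Complete APEX2 labeling first, since prior fixation degrades spatial specificity.
2. Apply 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes.
3. Extract roughly 50 million cells with 1 mL TRIzol and 200 µL chloroform. Take the interphase through three separations altogether.
4. Methanol-precipitate it and resuspend in 100 µL of 100 mM triethylammonium bicarbonate with 1 mM MgCl₂ and 1% SDS. Hold at 95 °C for 20 minutes.
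5. After cooling, digest at 37 °C with 2 µg RNase A/T1 for two hours, then with a further 2 µg overnight.
6. Repeat the separation, precipitate the organic phase, and redissolve the protein for streptavidin capture.

Pilot this with equal fractions of fixed, irradiated, uncrosslinked and no-RNase material. You want stronger hnRNP C and SRSF1 signals that require RNase, without actin or histone H3. Check these before streptavidin capture. A few clean markers do not prove that purity matches UV across the proteome.

For the new table, choose enrichment cutoffs that maximize true-positive rate minus false-positive rate on reference lists. Drop glycoproteins, which reach the interphase without RNA. Be lenient with the uncrosslinked comparison, or you will lose real binders carrying RNA recognition motifs.

Now choose twenty genes by reproducible enrichment. Some may encode indirect partners, so test the important ones with UV before claiming direct binding.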